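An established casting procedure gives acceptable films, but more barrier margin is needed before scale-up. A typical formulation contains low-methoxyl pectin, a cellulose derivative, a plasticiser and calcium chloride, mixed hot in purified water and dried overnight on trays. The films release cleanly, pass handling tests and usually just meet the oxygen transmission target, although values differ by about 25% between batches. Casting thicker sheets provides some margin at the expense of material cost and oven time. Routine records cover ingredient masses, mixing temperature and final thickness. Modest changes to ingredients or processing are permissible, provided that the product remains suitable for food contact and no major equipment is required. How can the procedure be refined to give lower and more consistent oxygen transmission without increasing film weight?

Start by reducing the plasticiser and controlling final moisture, because both strongly affect oxygen transport in these films. Try cutting the plasticiser by a quarter and by a half, keeping dry mass per area constant. If it is glycerol, also try replacing half with sorbitol, which generally gives a better barrier. Choose the lowest level that passes handling tests at the driest expected conditions, and check after several weeks for embrittlement or sorbitol crystallisation.

Before comparing formulations, find out where the 25% variation arises. Condition three specimens from each of several batches for at least 48 hours at 23 °C and 50% RH, test them at controlled humidity and normalise for thickness. If the spread shrinks, moisture or thickness was responsible. Scatter within a sheet points to defects or test seals, while persistent differences between batches point to mixing, drying or raw materials.

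Also try replacing the chloride with equimolar food-grade calcium propionate (1.68 g per gram of anhydrous chloride, or 1.27 g per gram of dihydrate) or acetate. Chloride can lower the pH to about 3.5, where only half of pectin's carboxyl groups are ionised. These salts raise it and can reduce oxygen transmission, probably by allowing more calcium bridges. The gain is not assured, particularly in humid conditions or a mix already near pH 5, so compare against chloride at your service humidity and check that the thicker mix still spreads.

Next, standardise the calcium addition, since local gelation creates lumps and traps air. Hydrate both polymers fully, then add the dilute calcium salt slowly at about 70 °C. Methylcellulose and HPMC need cooling to dissolve and can separate when hot, so with these, use the lowest blending temperature that keeps the mix fluid. Hold the pH constant, around 4.4 to 5 after adding calcium, and avoid prolonged heating, which degrades pectin. Test half the calcium dose too, as more does not necessarily improve the barrier.

Replace evaporated water by weight, strain and degas the mix, and cast a fixed mass onto levelled trays. Dry at 35 to 40 °C to a consistent moisture content instead of a fixed time. Add pH, ingredient lots, oven position and humidity to the records.

If more margin is needed, shift the blend towards pectin, particularly if the derivative is HPMC or methylcellulose, which are poorer oxygen barriers. The fallback is 3 to 5% well-dispersed bentonite on polymer weight, subject to food-contact approval for that grade. Confirm the chosen procedure on three independent batches before scaling up.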